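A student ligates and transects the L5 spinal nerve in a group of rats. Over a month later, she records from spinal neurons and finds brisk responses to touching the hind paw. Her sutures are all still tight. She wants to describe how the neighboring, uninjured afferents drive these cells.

**1. She should first sever the stump and any regrowth at the old injury, recording before and afterward. Why?**

L5 axons can detour around a tight suture, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. Her responses may therefore include regenerated input. She needs both recordings because cutting can also remove most spontaneous L5 activity, which could change spinal excitability.

**2. How can she tell that the cut is complete?**

She should search beneath the ligature, on its ventral side, with a dissecting microscope, since young regrowth is translucent. She should then stimulate the sciatic nerve while recording from centrally cut L5 dorsal root filaments, 30–50 µm thick, across most of the root. None should respond. This destroys the root, so it comes last.

**3. Could withdrawal thresholds in L4 territory answer her question instead?**

They could not, because dermatomes overlap and a threshold does not identify the axons involved. Nor would finding regrowth prove that it drives withdrawal.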